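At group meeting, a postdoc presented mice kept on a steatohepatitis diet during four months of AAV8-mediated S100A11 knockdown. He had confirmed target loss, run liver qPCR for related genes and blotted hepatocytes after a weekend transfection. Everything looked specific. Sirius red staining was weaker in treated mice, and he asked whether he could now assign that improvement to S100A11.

Relying on transcripts and short transfections can overlook the partial loss of S100A10 protein that may accompany lasting S100A11 knockdown. That loss could itself reduce scarring and, by favoring tumors in fatty liver, disguise an antitumor effect. Evidence for the depletion is thin, so he should blot his treated and control livers with antibodies specific to each protein. If S100A10 is reduced, he needs an S100A10-only knockdown group, particularly because labs report opposite effects on steatosis. Until S100A10 proves intact or is restored, he should credit the improvement to the treatment.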